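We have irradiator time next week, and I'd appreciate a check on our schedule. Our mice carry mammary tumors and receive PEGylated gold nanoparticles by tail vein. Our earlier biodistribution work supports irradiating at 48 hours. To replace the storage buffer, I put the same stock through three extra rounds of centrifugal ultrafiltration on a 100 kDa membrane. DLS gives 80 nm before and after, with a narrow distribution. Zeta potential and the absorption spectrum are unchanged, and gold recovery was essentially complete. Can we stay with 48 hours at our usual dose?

The natural first choice is to keep the established schedule after routine quality checks, and I would do exactly that.

Extra ultrafiltration deserves suspicion when particles sit near the renal cutoff, around 6–8 nm. Losing the smallest ones can then shift the population by a nanometer or two, unnoticed by DLS, and may keep it in the blood much longer. For such material I would ask for Taylor dispersion measurements and new clearance curves before choosing a time.

Yours are 80 nm, about ten times that size. They were too large for glomerular filtration before the buffer change and remain so, and they cannot pass through your membrane either. The realistic handling problems are aggregation and loss on the filter, which your size distribution, spectrum and recovery already address.

Adjust the stock to the usual gold concentration in sterile injection buffer, and repeat your normal DLS check on dosing day. Allocate mice by tumor size, inject two days ahead of your slot, and irradiate at 48 hours alongside your standard controls.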